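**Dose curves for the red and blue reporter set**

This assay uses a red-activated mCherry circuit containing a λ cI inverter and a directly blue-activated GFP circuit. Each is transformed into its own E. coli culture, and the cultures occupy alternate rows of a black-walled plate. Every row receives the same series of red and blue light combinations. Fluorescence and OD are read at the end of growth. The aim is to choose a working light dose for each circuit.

The two circuits are in different cells, grown in separate wells. A cI inverter can suppress a second circuit in the same cell, especially when its own output is off and cI is abundant. Here the GFP cells contain no inverter, and the cultures share neither repressor nor ribosomes. Ordinary separate calibration is appropriate, with no need for an inverter-free control.

1. Subtract medium blanks, divide fluorescence by OD, and subtract the corresponding value for nonfluorescent cells. This corrects for cell density and autofluorescence.

2. Express pulsed doses as peak intensity times the fraction of time on, so that settings can be compared.

3. Fit each reporter against its own light color, using biological replicates and including darkness. Include low doses, since a sensitive sensor may saturate early.

4. Inspect the wells that received the other color. A sensor can respond directly to a second wavelength, and strong blue may activate a red sensor.

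5. Choose the lowest dose that gives the required output with normal growth, because extra light offers little benefit.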